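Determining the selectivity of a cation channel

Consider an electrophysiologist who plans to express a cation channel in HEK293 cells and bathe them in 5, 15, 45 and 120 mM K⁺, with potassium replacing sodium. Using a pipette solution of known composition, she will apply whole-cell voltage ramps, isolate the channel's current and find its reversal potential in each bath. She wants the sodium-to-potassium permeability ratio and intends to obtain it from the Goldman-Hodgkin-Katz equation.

A potassium series of this kind can mislead when it is used to calibrate a voltage dye. If the voltages are calculated from permeabilities belonging to other cells, any error in their span is passed to every converted response. In the present experiment, the amplifier supplies the voltages, the permeability ratio is the unknown, and there is no dye to calibrate. The Goldman-Hodgkin-Katz equation is the appropriate tool.

First correct the reversal potentials for liquid junction potentials. For a channel carrying only Na⁺ and K⁺, fit

Erev = (RT/F) × ln[([K]o + r[Na]o)/([K]i + r[Na]i)],

where r is PNa/PK, the subscripts denote outside and inside, and RT/F is 25.4 mV at 22°C. Use ion activities where precision requires them, and inspect the residuals to see whether one ratio describes all the baths.

The 5 mM point belongs in the analysis, since departure from the potassium Nernst potential at low K⁺ is especially informative about sodium permeation. She should therefore fit all four reversal potentials as planned and report r with its confidence interval.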